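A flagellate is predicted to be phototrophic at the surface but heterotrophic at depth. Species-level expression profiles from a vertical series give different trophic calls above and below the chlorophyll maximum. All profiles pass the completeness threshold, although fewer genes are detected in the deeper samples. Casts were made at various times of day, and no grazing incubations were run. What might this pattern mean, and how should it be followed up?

The flagellate may really be shifting from photosynthesis towards feeding as light declines, which is plausible for a mixotroph. However, I would first suspect the lower gene detection at depth. Passing a completeness threshold does not make profiles equally informative, and missing photosynthesis genes can push a classifier towards heterotrophy. Time of day could do the same, because photosynthesis transcripts cycle strongly. The bin might also contain different strains or relatives at different depths, or miss transcripts that its reference lacks.

I would follow it up in this order:

1. Subsample the surface reads for this species to match the deep samples, and reclassify about 100 times. If the surface calls turn heterotrophic, coverage is sufficient to explain the pattern, and you need deeper sequencing or pooled replicates.

2. Plot the calls against sampling time and light. Compare depths within a cast, or between casts at similar hours. If deep samples were mostly taken at night, the two effects cannot be separated without resampling.

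3. Rebin with identical settings against a second database, ideally with a different source transcriptome for this species, and reclassify. Reference gaps look like unexpressed genes, which subsampling cannot expose. This can reverse dinoflagellate calls, though it may not affect your flagellate. Treat a switch seen with only one database as unresolved.

4. Look at the genes behind the calls in each bin, normalised within the species, even if the databases agree. Increased expression of phagocytosis, lysosomal protease and vacuolar proton pump genes supports feeding, although these also serve other functions. Reduced photosynthesis expression alone could mean dormant or sinking cells.

5. Compare sequence variants in well covered transcripts between depths. Consistent differences suggest separate populations, which should be analysed separately.

6. If the pattern survives, measure ingestion. Collect triplicate samples above, at and below the chlorophyll maximum at a fixed hour, add fluorescently labelled bacteria at roughly 10 to 20% of natural abundance, and incubate for 30 to 60 minutes at ambient light and temperature. Include time zero controls for surface sticking, and identify the flagellate with a FISH probe if its shape is not distinctive. If it is in culture, a light by prey experiment is a cheaper alternative.

Until then, describe it as a depth-related change in predicted trophic mode, since expression alone does not demonstrate grazing.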